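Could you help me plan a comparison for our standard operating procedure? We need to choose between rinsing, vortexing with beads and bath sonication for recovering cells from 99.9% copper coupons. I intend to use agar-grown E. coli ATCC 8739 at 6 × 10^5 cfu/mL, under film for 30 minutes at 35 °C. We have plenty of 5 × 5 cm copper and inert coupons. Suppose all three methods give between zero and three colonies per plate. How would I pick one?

You couldn't pick from those counts, because chance would swamp the differences in recovery. Start with many more cells. It is tempting to stay dilute for fear that crowded cells will shield one another, but under your conditions the log reduction shows no detectable decline from about 10^5 to 10^9 cfu/mL. While it holds steady, a hundred times the input gives a hundred times the survivors.

1. Grow the extra cells on agar, exactly as you do now. Cells from liquid culture are harder for copper to kill, so a switch would change the assay and could be mistaken for a density effect.

2. Suspend them at 2 × 10^8 cfu/mL in 1/500 nutrient broth. Put 400 µL on each coupon, add a 4 × 4 cm plastic cover, and incubate in a humid box at 35 °C.

3. Check the change first, since not all labs get the same result on density. Using one recovery method, test the same replicate cultures at your present and new densities side by side, each with inert controls. Choose one contact time short enough to give countable survivors from both.

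4. Calculate R = log10(control count / copper count), with controls incubated just as long as the copper. If R moves by more than the replicate scatter, density matters in your hands, and the dense R cannot stand in for the dilute one.

5. Compare rinsing, vortexing and sonication on replicate copper and control coupons inoculated from the same dense suspensions. Stagger the starts so that each gets 30 minutes. A coupon left waiting suffers more killing, which would look like poor recovery.

6. Record the density as a modification of the standard test.

Then write the procedure around the method that consistently recovers the most viable cells.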